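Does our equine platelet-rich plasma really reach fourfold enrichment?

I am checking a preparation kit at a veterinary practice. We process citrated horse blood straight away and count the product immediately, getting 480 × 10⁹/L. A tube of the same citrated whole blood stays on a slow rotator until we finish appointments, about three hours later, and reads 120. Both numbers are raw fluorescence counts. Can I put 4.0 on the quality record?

Most people would divide 480 by 120, perhaps allowing 10–20% for storage in citrate. That probably overstates enrichment, because the reference tube kept moving. Rotation gathers platelets into clumps that drop out of the count, even with fluorescence. In human citrate blood, expect about 30% to disappear over three hours, twice the loss without agitation.

As a rough check, the starting count would be 120 / (1 − 0.30), or about 171, making enrichment nearer 2.8-fold relative to the citrated blood. That loss is not established for horses, so record your measured counts and mark the ratio as unconfirmed.

Repeat the preparation and count the starting blood immediately. To test the old routine, keep paired rotating and upright tubes from several horses, counting in duplicate at collection, 15 minutes and hourly. Work out 100 × (later − baseline) / baseline, and allow a delay only when its confidence interval falls within a preset limit such as ±4.5%.

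Simply putting magnesium sulfate tubes on the rotator is unlikely to help. In human blood they lose a similar share, while EDTA stays nearly constant.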